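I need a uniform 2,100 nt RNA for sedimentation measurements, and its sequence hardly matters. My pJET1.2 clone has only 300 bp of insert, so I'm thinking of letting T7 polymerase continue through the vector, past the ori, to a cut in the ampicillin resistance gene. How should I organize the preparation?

My transcript would cross the origin. On this backbone, that can leave roughly half of the RNAs ending inside it, so I would be sedimenting a mixture. Cutting earlier sacrifices length I need.

I'll check a small DNase-treated reaction on a denaturing gel for a band ending within the origin. If it appears, I'll first try enough extra insert to finish all 2,100 nt before the origin, or an origin-free template. I'll check that RNA for new stops too. If rebuilding is impossible, I'll gel-purify the full-length band.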